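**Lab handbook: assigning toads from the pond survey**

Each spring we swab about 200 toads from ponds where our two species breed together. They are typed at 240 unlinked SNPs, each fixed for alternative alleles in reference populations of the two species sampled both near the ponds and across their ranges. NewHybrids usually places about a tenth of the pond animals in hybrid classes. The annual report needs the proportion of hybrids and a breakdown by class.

A hybrid fraction like this deserves suspicion when it comes from ten or so microsatellites. There, chance sharing of allele lengths can make about as many pure animals look admixed, and the calls need independent confirmation. Our loci are numerous and demonstrably diagnostic, so that concern does not apply. Classify the toads in the usual way and accept the result.

1. **Check the genotypes.** Inspect blanks and replicates, and repeat samples with poor call rates. Swabs can yield little DNA, and a mixture of two animals can look heterozygous.
2. **Remove recaptures.** Keep one record for each matching multilocus genotype, so that a toad swabbed twice is counted once.
3. **Add the reference animals.** Mark them as known parentals sampled separately from the ponds. They anchor the allele frequencies without contributing to the pond proportions.
4. **Run NewHybrids with the six standard classes.** These are the two parentals, F1, F2 and both backcrosses. Discard the burn-in and compare chains from different starting values, because a single chain can become stuck.
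5. **Apply the survey's usual probability cutoff.** Keeping it constant makes years comparable. List animals split between hybrid classes as hybrids of uncertain class, since later generations may not fit the six categories.
6. **Read each class alongside its genotype summary.** An F1 should be heterozygous at nearly every locus. An F2 should be heterozygous at about half, with both kinds of homozygote. A first backcross should also be about half heterozygous, with homozygotes from only one species. This catches file and labelling mistakes.
7. **Report the counts by pond and class.** Divide hybrids by the number of toads successfully typed and give a binomial confidence interval, because small pond samples are imprecise.

Describe these animals as hybrids in the report. No additional marker panel is needed before submitting it.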